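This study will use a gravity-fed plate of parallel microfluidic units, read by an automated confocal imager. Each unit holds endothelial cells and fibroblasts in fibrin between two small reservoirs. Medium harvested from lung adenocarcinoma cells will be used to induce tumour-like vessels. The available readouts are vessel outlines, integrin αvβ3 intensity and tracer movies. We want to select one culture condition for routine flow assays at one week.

Perfusion will govern selection. Ranking by integrin intensity would favour conditioned fractions of one-half or more, where vessels become grossly misshapen and flow is undependable. One-third is our leading candidate, although its support is qualitative and limited to a single colorectal line.

1. We will incubate about one million tumour cells in 20 mL for five days and remove debris. Matched cell-free medium will control for serum and base medium.
2. All units will receive complete endothelial medium for 24 hours. The primary arm will then lose supplemental VEGF and FGF, the regimen under which one-third is established. A second arm will retain them, since this supports perfusable unconditioned networks in some laboratories.
3. From 48 hours, each arm will receive conditioned fractions of zero, one-sixth, one-quarter or one-third. Retained supplements in the fresh portion will be at 1/(1 − f) times normal strength, where f is the conditioned fraction.
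4. Each day, we will reset a head of about 10 mm and reverse its direction, targeting interstitial flow of a few micrometres per second. These small reservoirs will be refreshed daily.
5. At about 168 hours, we will score whether 70 kDa dextran traverses each network. Detached gels will count as failures and remain in the denominator. Fragmentation around day five will not by itself count as failure.
6. We will compare shape with controls on the same schedule, looking for winding, bulbous vessels roughly half again as wide, with modestly greater area. Length and junction density need not differ.

We will adopt a condition only if it both alters morphology and perfuses consistently across replicate units. If gels detach or tracer cannot cross, we will move to a lower fraction. If controls also perfuse poorly, we will examine the growth factor comparison first. Marker intensity will be reported as a secondary outcome.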